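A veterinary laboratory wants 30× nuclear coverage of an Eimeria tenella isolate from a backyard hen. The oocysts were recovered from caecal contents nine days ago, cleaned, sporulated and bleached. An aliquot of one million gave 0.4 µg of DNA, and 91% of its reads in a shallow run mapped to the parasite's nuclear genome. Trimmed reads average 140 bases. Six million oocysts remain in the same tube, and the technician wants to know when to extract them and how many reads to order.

Shotgun reads are drawn from whatever DNA enters the library. If R reads have trimmed length L, and a fraction f comes from a nuclear genome of size G, then depth is D = R × L × f ÷ G.

Recently harvested oocysts can have a tiny f, probably because host and bacterial DNA survives cleaning. That is when several weeks in dichromate at room temperature pays off. Here, however, f has been measured at 0.91 in this very suspension. Organelles account for roughly a twentieth of parasite DNA, so f is already close to its ceiling. The yield agrees, falling below the 0.5 µg that a million sporulated oocysts hold. Storage has almost nothing left to remove.

Extract now, using the same procedure as for the aliquot. Rearranging the equation gives R = D × G ÷ (L × f), or 30 × 53,000,000 ÷ (140 × 0.91), which is about 12.5 million reads. Order around 14 million to allow for duplicates and filtering, and confirm the mapped fraction afterwards as usual.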